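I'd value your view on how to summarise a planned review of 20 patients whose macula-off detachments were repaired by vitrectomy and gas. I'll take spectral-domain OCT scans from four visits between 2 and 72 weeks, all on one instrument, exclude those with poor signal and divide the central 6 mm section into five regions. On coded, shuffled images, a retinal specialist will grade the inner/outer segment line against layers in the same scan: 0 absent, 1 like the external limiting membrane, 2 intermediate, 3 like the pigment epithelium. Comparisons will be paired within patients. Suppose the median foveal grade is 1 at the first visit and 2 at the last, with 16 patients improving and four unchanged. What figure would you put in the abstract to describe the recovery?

Subjective grading is the first consideration, since another specialist might place the boundaries differently. However, reference layers within each scan anchor the grades, and coding and shuffling prevent a reader's habits from favouring later visits. Random misgrading would produce changes in both directions, whereas 16 improvements and no deteriorations give a two-sided sign-test probability of about 0.00003. Another reader might alter a few classifications but would be unlikely to erase that pattern.

The choice of summary matters more. The grades are ordered categories, with no assurance of equal steps in reflectivity. Describing a change from 1 to 2 as a doubling, or as reaching two thirds of normal, would be meaningless: labelling the same categories 1 to 4 would turn the apparent 100% gain into 50%. The proportion of patients who improve does not depend on those labels and preserves the pairing.

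The figure for the abstract is therefore 80% of patients improving. Suitable wording would be: "The foveal inner/outer segment line improved by at least one grade in 16 of 20 patients (80%; exact 95% confidence interval 56–94%), was unchanged in four and worsened in none (sign test, p < 0.001). The median grade rose from 1, resembling the external limiting membrane, to 2, intermediate between that layer and the pigment epithelium." The actual timing of the first and last gradable scans should accompany this, and the finding should be described as improved OCT appearance, since it does not quantify visual recovery.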